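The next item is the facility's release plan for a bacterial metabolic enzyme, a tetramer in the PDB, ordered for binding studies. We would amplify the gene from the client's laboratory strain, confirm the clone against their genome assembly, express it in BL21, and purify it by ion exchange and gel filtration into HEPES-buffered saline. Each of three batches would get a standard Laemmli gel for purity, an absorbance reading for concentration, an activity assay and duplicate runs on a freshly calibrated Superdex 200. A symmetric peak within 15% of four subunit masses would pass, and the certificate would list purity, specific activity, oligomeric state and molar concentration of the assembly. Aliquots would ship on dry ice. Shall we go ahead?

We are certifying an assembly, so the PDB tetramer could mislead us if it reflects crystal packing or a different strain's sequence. Would any of our tests fail if the enzyme were some other assembly? Matching the client's genome shows faithful cloning, without showing that this is the protein that was crystallized. The Laemmli gel separates the subunits, absorbance counts them, and activity need not require four. That leaves the column, which reports hydrodynamic size. An elongated dimer could elute early, and a compact or partly dissociating hexamer could elute late, either giving a symmetric peak inside our window. Recalibrating and repeating would reproduce the error. The enzyme may well be a tetramer, but if it isn't, the molarity we certify will distort the client's binding stoichiometries.

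We should make the protein, but measure its mass by SEC-MALS in the shipping buffer before certifying a state. We should use two loading concentrations, since a shifting mass would suggest exchanging species, and align the clone with the PDB sequence. The certificate should give subunit concentration and the measured mass with its conditions, calling the stoichiometry provisional if the result is ambiguous.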